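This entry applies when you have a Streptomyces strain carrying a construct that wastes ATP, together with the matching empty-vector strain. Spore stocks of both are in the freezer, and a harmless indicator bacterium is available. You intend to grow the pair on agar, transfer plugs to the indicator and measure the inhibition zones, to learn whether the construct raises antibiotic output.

The customary confluent lawn can hide the effect. Crowding can itself trigger antibiotic production, probably through starvation, so the control switches on too.

1. Pour 20 mL of R2YE without added phosphate per 9 cm dish. A fixed volume fixes the food supply, and extra phosphate represses both strains.
2. **Spread about 10³ viable spores per plate**, using 100 µL at 10⁴ per mL. This matters most, because it helps keep the control quiet.
3. Add plates with 10⁴ and 10⁵ spores. Evidence is thin and results vary between labs, so check where your control switches on.
4. Incubate at 28 °C and cut plugs from similarly covered areas at 72 hours. Sample new strains at 48 and 96 hours too, since timing varies.
5. Weigh dried mycelium from parallel cellophane cultures, because extra growth can enlarge zones.
6. Repeat independently where growth is reproducible and control zones stay small.
7. Before reporting no effect, compare mycelium and agar extracts on one LC-MS instrument, since matching zones can conceal chemical differences.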